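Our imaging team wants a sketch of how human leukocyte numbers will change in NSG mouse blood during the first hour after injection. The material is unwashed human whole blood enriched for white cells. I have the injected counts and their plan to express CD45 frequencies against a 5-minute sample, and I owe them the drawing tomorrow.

These curves come from dividing by a sample taken when many injected cells are already sequestered. As cells apparently reenter the blood, later counts exceed that depleted reference. I'll therefore draw a climb straight from 100%, possibly severalfold by half an hour. Drawing a dip first would be wrong, because it happens before their reference bleed. Accompanying red cells should also rise, over 2–4 hours. Evidence is sparse, so I'll mark the height as uncertain and suggest checking the shape with frequent samples starting at 1 minute.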